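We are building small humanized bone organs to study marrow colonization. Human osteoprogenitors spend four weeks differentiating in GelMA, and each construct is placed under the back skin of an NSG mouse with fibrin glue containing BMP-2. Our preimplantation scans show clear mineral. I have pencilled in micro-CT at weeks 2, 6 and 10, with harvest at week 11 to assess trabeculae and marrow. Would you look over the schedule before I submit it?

A hasty review might move your harvest to week 3 for fear of losing the mineral, and so collect the implants before the trabeculae and marrow you want have had time to develop. That fear applies when a precultured gel goes under the skin with no osteoinductive factor, where mineral can fade by about week 5. Your fibrin glue contains BMP-2, so bone is expected to form and still be present at week 11. Keep your schedule.

Scan at weeks 2, 6 and 10 with identical settings, one segmentation threshold and a hydroxyapatite phantom. Report mineralized volume, mean mineral density and their product, mineral content, alongside the preimplantation values. At harvest, take a high-resolution scan of each explant for trabecular thickness and number, then section it to confirm bone and marrow.

Mouse cells can contribute to the new bone. Because you intend to describe these organs as humanized, include a human-specific stain to establish which cells occupy the matrix.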